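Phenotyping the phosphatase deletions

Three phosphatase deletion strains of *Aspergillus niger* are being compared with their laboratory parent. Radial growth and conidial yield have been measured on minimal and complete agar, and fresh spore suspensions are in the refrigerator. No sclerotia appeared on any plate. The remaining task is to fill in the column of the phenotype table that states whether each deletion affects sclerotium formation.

Score this trait on separate plates, because a parent without sclerotia cannot reveal a loss.

1. Pour malt extract agar containing 1% (v/v) Triton X-100. The detergent induces abundant sclerotia here, but not on minimal or complete agar.
2. Spread approximately 25–100 conidia per plate for single-spore colonies. Include the parent on the same batch, since induction varies.
3. After six days at 30°C, count sclerotia per well-separated colony, checking the margins.
4. Trust a mutant's zero only if the parent responded and the mutant grew adequately, since detergent sensitivity can mimic a defect.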